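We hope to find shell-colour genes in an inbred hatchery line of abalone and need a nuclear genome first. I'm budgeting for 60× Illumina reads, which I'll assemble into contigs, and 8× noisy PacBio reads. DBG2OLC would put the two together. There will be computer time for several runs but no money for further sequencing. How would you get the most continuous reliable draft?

Spend those runs on contig selection. In the spider Stegodyphus dumicola, with similarly shallow PacBio reads, depth and length filtering makes DBG2OLC assemblies longer and more contiguous. Should abalone respond likewise, using everything would cost you continuity.

Using identical settings and `LD 0`, assemble all contigs, those over 300 bp, and those additionally within 0.5 to 1.5 times the typical long-contig depth. Polish any filtered winner and the control, then compare conserved-gene completeness, duplication, short-read mapping and shared long-read breakpoints. Keep filtering only if length and contiguity improve without worse checks, preferring length alone in a tie.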